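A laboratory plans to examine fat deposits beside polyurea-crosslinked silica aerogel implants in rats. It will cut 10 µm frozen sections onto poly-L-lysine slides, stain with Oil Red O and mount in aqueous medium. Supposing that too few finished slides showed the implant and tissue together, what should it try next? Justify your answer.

A good answer notes that the specimen is seen only after several liquid exchanges. Weakly bound material can be carried off in these, and its absence then mimics destruction. Enzymes loosely anchored to zeolite particles can leach away and seem inactivated, until the surrounding liquid is assayed.

Here the aerogel slice may be escaping into the stain or rinses. The laboratory could wrongly blame resorption or poor cutting, and waste tissue adjusting the cryostat.

In paraffin work, this aerogel survives processing and sectioning but readily detaches early in staining from poly-L-lysine, silane and Superfrost slides. Egg albumin-coated glass retains it through H&E and coverslipping. Frozen sections need their own trial, so albumin is the first candidate rather than an assured cure. Mount adjacent sections on albumin and poly-L-lysine, include unimplanted aerogel, and inspect them before any liquid is applied and after coverslipping. Absence at the first look suggests cutting or transfer loss. Disappearance by the second indicates failed adhesion, and albumin should be adopted if it prevents this.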